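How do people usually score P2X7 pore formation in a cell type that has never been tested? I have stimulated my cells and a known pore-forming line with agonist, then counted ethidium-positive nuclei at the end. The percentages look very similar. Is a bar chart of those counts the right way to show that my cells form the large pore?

Those bars show only ethidium permeability. Cells that exclude larger molecules can still reach the control's percentage with such a small dye.

Repeat with ethidium and the larger TO-PRO-3 in parallel, giving both lines vehicle, agonist, and agonist plus selective antagonist. Film for at least 20 minutes and plot onset times alongside percentages, because final counts miss delays. The pore claim is supported when both dyes enter and the antagonist inhibits them. If only the control admits TO-PRO-3, you have not detected a large pore in your cells under those conditions.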